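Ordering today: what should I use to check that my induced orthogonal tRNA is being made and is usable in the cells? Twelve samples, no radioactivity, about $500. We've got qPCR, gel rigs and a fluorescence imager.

I'd order supplies for an acid-urea northern with a fluorescent DNA probe. It shows whether the tRNA is made, processed to the right size and charged, whereas ordinary qPCR also counts precursors and says nothing about charging.

Get a 25 to 30 nt probe unique to your tRNA, end-labeled with Cy5 or a near-infrared dye your imager reads, and a 5S rRNA probe in a second color for loading. Add positively charged nylon membrane, acid phenol and hybridization buffer. That should come close to $500 if you already stock gel reagents.

Extract RNA cold in 0.3 M sodium acetate at pH 4.5 to 5, and store it at -80 °C in 10 mM acetate at the same pH, since the amino acid falls off at higher pH. Deacylate an aliquot in 0.1 M Tris, pH 9, for 30 to 60 minutes at 37 °C as your uncharged marker. Include uninduced cells and, if possible, cells lacking the synthetase.

Run 2 to 5 µg per lane on a long 6.5% acrylamide gel with 8 M urea and 0.1 M sodium acetate, pH 5, overnight in the cold. Electroblot, UV crosslink and hybridize overnight with about 10 nM probe at 42 °C. A slower band that disappears on deacylation is charged tRNA, and charging without your synthetase means a host enzyme recognizes it. Try two samples before committing all twelve, and trim off the tracking dyes, which can fluoresce.

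If you only have minigels or the shift is too small, use periodate oxidation and beta-elimination, followed by deacylation. Uncharged tRNA loses one nucleotide, which you can look for by blotting a well-run 10 to 12% urea gel. If the signal is weak, try a biotinylated probe with fluorescent streptavidin.

Assuming it's a suppressor, also test GFP carrying the matching stop codon, with and without the tRNA and synthetase. That is the cheapest proof that it works in translation.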